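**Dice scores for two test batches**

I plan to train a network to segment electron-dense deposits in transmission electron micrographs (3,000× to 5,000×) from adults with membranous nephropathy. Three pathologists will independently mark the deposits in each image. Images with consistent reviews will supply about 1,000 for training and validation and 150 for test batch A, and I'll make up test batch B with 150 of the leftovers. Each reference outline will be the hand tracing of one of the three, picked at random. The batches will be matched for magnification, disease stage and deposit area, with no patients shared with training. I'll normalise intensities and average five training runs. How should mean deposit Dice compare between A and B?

Consider what a deposit goes through. It is fixed, embedded, sectioned and stained, and nothing about it changes while its image awaits review. But it may have been caught dense and sharply bounded, partly resorbed, or grazed by the knife so that it fades into the basement membrane. Three pathologists will probably agree on the first kind, sending it to training or batch A. The others are more likely to divide them and become leftovers. Unless your leftovers are mostly surplus images with consistent reviews, B is therefore selected for ambiguity.

That matters because each reference is one person's tracing. Where the three disagree, even a network drawing the best compromise cannot closely match whichever tracing is picked. Random selection avoids favouring one pathologist but preserves the disagreement. The effect can be substantial: as a rough illustration, two concentric circular outlines differing by 20% in radius give a Dice of only 0.78, and disputes over whole deposits can cost more.

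The network will also have learned mainly from clear examples, which probably widens the gap. Matching stage, magnification and area removes some differences, but leaves the ambiguity within each category. Normalising intensities and averaging runs cannot repair the references.

Expect mean Dice to be lower in B than in A, by an amount that depends on how strict your consistency criterion is. Calculate pairwise Dice between pathologists in each batch and compare the network against that benchmark. If you want equivalent batches, draw both at random from the same pool.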